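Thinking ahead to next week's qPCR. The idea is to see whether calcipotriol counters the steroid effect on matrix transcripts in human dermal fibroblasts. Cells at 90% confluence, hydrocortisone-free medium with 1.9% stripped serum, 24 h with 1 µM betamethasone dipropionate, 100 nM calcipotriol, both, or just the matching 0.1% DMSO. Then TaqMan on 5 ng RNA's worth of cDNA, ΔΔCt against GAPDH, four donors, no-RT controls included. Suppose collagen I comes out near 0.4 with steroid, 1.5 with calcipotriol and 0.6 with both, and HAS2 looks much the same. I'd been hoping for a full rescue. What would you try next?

Each transcript passes through extraction, reverse transcription and amplification, where losses should be similar across treatments, and the no-RT controls cover genomic DNA. The final division by GAPDH could introduce bias if either drug regulates it, moving both targets together. Hiding a full rescue would require GAPDH to rise about 1.7-fold with the combination, or 0.7 cycles, and creating the steroid effect would require 2.5-fold. Such shifts are unlikely in near-confluent fibroblasts over 24 hours, and steroid suppression of both targets is expected. With equal RNA input, steady raw GAPDH Ct values would largely settle this.

Further upstream, the harvested RNA reflects both synthesis and decay. Collagen I message is fairly long-lived, so 24 hours might understate its eventual response. However, the shorter-lived HAS2 message shows the same pattern, making lag a poor explanation for the whole shortfall.

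The numbers themselves fit neatly: 0.4 × 1.5 = 0.6. Calcipotriol gives the same 1.5-fold lift with or without steroid, while the steroid still removes 60%. The likeliest reading is a real, partial offset through independent effects, recovering a third of the deficit.

The next experiment is a dose grid, since 1 µM steroid is probably saturating. Try 0.1 to 1,000 nM steroid against 0, 10 and 100 nM calcipotriol, with matched DMSO, at 24 and 48 hours. Return to baseline is predicted where steroid alone leaves about 0.67 of control. Measuring secreted procollagen I, with ascorbate supplied, and hyaluronan would show whether the offset reaches matrix production.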